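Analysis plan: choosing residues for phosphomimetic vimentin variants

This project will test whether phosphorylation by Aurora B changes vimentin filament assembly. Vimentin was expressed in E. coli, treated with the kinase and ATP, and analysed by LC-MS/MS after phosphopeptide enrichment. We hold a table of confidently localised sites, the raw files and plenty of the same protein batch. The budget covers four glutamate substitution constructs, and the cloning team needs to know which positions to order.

A hasty choice of the four best-scoring sites could spend the budget on residues that Aurora B never touches. Bacterially expressed protein can yield phosphosites without added kinase, potentially around half of the list, and search scores do not reveal where a phosphate came from. Findings vary between laboratories, so we will measure our own background before ordering.

1. We will incubate one vimentin batch with ATP in at least three reactions with kinase and three without. All will receive equal β-casein before identical digestion, enrichment, measurement and searching. Controls will be injected first.

2. We will count detections per site in each condition, combining all peptides that cover it. Replication matters because background is intermittent. A site detected with probability p escapes n independent controls with probability (1 − p)^n, or about 30% for p = 1/3 and n = 3.

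3. We will therefore extract each phosphopeptide's peak area in every run, whether or not it was identified there, normalise to β-casein, and judge the kinase-to-control ratio against replicate scatter.

4. Sites reproducibly present with kinase and absent from controls will qualify for cloning. Sites also seen in controls will remain possible targets until quantification confirms a rise. Unchanged sites will be excluded. Control results will accompany every entry. If all controls are clean, reproducible sites will qualify directly.

5. We will check the shortlist by comparing radiolabelled ATP incorporation into wild-type protein and alanine mutants, alongside substrate-only and kinase-only reactions. Inactive Aurora B will test for contaminating activity, and omitting ATP will show whether background predates the incubation.

6. We will inspect sequence coverage and test poorly covered regions independently, for example by immunoblot, because real targets can be missed.

Calling any site preferred will require occupancy measurements, and conclusions about vimentin in cells will require cellular evidence.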